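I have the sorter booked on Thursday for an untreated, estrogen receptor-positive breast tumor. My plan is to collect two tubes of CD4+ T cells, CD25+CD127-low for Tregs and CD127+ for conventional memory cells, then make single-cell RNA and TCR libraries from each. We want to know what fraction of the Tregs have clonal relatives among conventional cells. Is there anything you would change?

The CD127+ tube has no CD25 cutoff. Breast tumor cells bearing both markers can be Treg-like and rich in Treg clones, so that tube could overstate conventional relatives. Collect three tubes instead: CD25-negative with any CD127, CD25+CD127-low, and CD25+CD127+. If cells are scarce, index-sort all CD4+ T cells. Support for this expectation is still sparse, so check whether the double-positives resemble your Tregs or your CD25-negative cells in FOXP3, CTLA4, CCR8 and LAYN. Then sum the within-Treg frequencies of shared clones separately for each partner population.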